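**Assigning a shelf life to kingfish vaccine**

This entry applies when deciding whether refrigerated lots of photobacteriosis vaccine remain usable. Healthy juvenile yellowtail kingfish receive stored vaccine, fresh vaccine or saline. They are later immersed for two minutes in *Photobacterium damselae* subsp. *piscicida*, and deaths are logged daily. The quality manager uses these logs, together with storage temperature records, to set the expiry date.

1. With ethical approval, anesthetize every fish and cut its tail 1–2 mm just before immersion. Intact controls die too rarely and unpredictably, even at 10⁷ CFU/mL, to reveal fading potency.
2. Beforehand, pilot 10⁴–10⁷ CFU/mL in cut, unvaccinated fish, targeting 60–80% mortality. Include uncut fish, since supporting evidence is thin.
3. Mix marked groups equally to balance tank effects. Uninjured tankmates seldom become infected, but check spread using cut, sterile-bath controls housed together with them and separately.
4. Base expiry on retained protection, 100 × (1 − vaccinated mortality/control mortality), remembering that cutting bypasses skin defenses.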